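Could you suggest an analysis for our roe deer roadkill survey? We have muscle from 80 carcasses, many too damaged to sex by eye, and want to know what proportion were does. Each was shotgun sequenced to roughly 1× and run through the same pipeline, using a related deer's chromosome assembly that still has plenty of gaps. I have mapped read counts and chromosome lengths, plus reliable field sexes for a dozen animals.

Use relative X coverage, but let your own deer set the boundaries. An imperfect reference can pull both sexes below the expected 1.0 and 0.5. Human thresholds of 0.80 and 0.60 could then accept your bucks while leaving most does unassigned, making the roadkill look overwhelmingly male.

For each carcass, divide length-normalised X counts by the equivalent figure for every autosome. Take the mean, Rx, with an interval of ±1.96 × SD/√n, where SD is the standard deviation of the ratios and n is the autosome count.

Draw a histogram before calling anything. Provided it has two peaks, find their centres with two-cluster k-means. The higher peak represents does even if it falls under 0.80, and should be at roughly twice the value of the lower. Draw two separated boundaries in the valley. Count a doe when her entire interval is above the upper boundary and a buck when his is beneath the lower. Report the remainder as undetermined.

I can't predict the shift, if any, on your reference, so test the calls against your dozen field records.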